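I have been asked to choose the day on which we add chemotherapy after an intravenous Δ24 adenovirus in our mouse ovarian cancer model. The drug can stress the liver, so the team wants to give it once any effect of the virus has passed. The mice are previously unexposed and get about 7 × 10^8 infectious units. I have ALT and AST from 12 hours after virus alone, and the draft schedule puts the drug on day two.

Before choosing a day, I need enzymes from both 12 hours and 48–72 hours, with vehicle controls at each. My present values cover the rise that tracks capsid-associated Kupffer cell death. Injury linked to viral gene expression in the liver comes later, can be severe, and could coincide with our drug. Some Δ24 vectors skip that phase in BALB/c mice, but laboratories' findings differ. I will check our own vector and strain with virus alone, and postpone chemotherapy if the late values are raised.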